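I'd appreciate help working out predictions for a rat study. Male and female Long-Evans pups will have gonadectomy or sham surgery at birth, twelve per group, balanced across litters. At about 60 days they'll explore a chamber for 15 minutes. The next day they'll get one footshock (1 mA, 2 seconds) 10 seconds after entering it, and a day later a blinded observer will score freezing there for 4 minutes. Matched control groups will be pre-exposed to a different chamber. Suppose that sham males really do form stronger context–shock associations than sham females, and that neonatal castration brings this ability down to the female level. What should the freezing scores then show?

The final score depends on a chain of events. A rat forms a representation of the chamber during pre-exposure, retrieves it in the 10 seconds before the shock, links it to the shock, and expresses that memory as freezing. Ten seconds allows little learning about an unfamiliar chamber, so controls pre-exposed elsewhere should acquire little fear.

At the shock step, sex or gonadectomy could change the effective stimulus. Sensitivity differences matter most near threshold, however, and 1 mA for 2 seconds is well above ordinary flinch and jump thresholds. Females also tend to have lower thresholds, which would work against a male advantage. Erasing that advantage would require a substantial difference in the impact of an already strong shock, which is unlikely.

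At the expression step, some fear could emerge as darting, particularly in females, and escape the freezing score. Darting is mainly associated with discrete cues and repeated shocks, so it should divert little in a context test after one shock. A single shock is also unlikely to push freezing to a ceiling that hides differences.

Under the stated supposition, sham males pre-exposed to the test chamber should therefore freeze more than sham females, while neonatally castrated males should freeze at about the sham female level. Controls pre-exposed elsewhere should show low, broadly similar freezing, making the benefit of pre-exposure larger in sham males than in either of those groups. The supposition does not fix the result for ovariectomized females, who would match sham females only if the ovaries contribute little.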